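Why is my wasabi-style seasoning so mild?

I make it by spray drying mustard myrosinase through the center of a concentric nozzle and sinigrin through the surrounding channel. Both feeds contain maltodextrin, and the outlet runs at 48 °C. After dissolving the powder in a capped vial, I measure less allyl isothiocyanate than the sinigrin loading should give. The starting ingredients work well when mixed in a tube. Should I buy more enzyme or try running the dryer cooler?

Best answer: Before doing either, exchange the feeds so that sinigrin enters through the center and myrosinase surrounds it.

A droplet takes about a second to dry, which can be enough for a fast enzyme to act. Its middle stays liquid longest, and that is where you have placed the myrosinase. Sinigrin is small enough that it probably diffuses in and reacts, letting the pungent product escape with the exhaust. Extra enzyme cannot replace spent sinigrin.

You can check with the powder you already have. Dissolve some, let conversion finish, then add fresh myrosinase and measure again. If the yield recovers, you really were short of active enzyme. If it stays low, the sinigrin was already gone, which points to the feed arrangement or damp storage.

In the corresponding garlic system, expect a centrally fed enzyme to give at least a fifth less product. The size of any effect in mustard is uncertain, so compare both arrangements with a blend of separately dried ingredients at matching loadings. Aim to equal that blend.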